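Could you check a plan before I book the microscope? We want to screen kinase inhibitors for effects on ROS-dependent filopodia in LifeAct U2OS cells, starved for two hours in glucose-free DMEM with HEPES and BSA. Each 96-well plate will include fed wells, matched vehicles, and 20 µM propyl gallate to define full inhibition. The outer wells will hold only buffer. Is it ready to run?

Evaporation at the plate edge is the usual anxiety in a screen, but you have no cells in those wells.

I'd look harder at a reference compound chosen for its class name. Calling something an antioxidant tells you that it consumes a reactive species, and says nothing about what comes out of the reaction. When the output is what the cell actually senses, the intended blocker becomes a stimulant.

Your starved cells probably release superoxide, which crosses membranes poorly. Propyl gallate probably mimics superoxide dismutase and turns it into H₂O₂, which gets inside and promotes filopodia. Your "full inhibition" wells would therefore sit above the starved vehicle wells. That would invert the scale, giving real inhibitors negative scores, or persuade you that the assay doesn't report ROS at all.

Whatever the exact chemistry, 20 µM propyl gallate increases filopodia in starved U2OS cells, so change that control before screening. Use 60 µg/mL catalase in the starvation medium as your reference inhibitor, and let the fed wells define baseline. Express each effect as (starved − treated) / (starved − fed).

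Run one pilot plate first. Compare starved cells with and without catalase, and fed cells with and without 0.2 mM H₂O₂ for two hours. Add propyl gallate to fed, starved and starved-plus-catalase wells, matching the ethanol. Start the screen once catalase suppresses induction, peroxide reproduces it, and catalase removes the propyl gallate increase.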